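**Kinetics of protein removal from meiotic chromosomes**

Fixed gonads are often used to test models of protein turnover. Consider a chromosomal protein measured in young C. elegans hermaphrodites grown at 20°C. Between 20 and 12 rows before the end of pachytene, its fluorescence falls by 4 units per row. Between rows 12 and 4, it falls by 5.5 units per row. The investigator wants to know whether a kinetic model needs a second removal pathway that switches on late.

The customary approach treats each row as one hour, which wrongly assumes that nuclei move at constant speed. They actually slow from about 1.2 rows per hour on leaving the transition zone to 0.79 in mid-pachytene and 0.57 in late pachytene. A later row represents more time, so even a steady process appears to accelerate when plotted against position.

The time axis must therefore be built before the model is fitted.

1. Number rows backward from the end of pachytene, where they narrow to two nuclei.
2. Assign rows 20 to 12 to mid-pachytene and the final 12 to late pachytene.
3. Calculate elapsed hours as Σ(rows ÷ local speed). Here the two equally long intervals last about 10 and 14 hours, together 1.5 times the customary estimate.
4. Multiply each change per row by the local speed to obtain change per hour. Both 4 × 0.79 and 5.5 × 0.57 come to a little over 3 units per hour.
5. If positions are also reported as fractions of pachytene, give them using age-matched lengths at both the start and end of the interval, because the region grows.

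In this example, slower movement accounts for the steeper slope. The profile gives no reason to add a second pathway.

A conclusion that depends on the ratio of two speeds deserves direct calibration, particularly as these values rest on few animals and are extrapolated for the last few rows. Mark about three rows of Dendra2-tagged H2B with 405 nm light, recover the worms under the experimental conditions, and image about 10 hours later. Speed is the displacement of the band's center divided by elapsed time. Use at least five gonads per region and biological replicates. Fresh measurements are required for males, older or sperm-depleted animals, other temperatures, and perturbations affecting meiotic progression or ovulation.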